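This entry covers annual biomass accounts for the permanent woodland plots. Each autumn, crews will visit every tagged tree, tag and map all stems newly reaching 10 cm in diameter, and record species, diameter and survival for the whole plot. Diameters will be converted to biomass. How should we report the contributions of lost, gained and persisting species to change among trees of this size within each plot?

The standard approach partitions the two years' records directly. Its weakness appears in sampled communities, where an overlooked species counts as lost or gained and a baseline, such as random halves of one sample, is needed. Here every qualifying tree is recorded, so the direct partition is correct.

1. Sum biomass by species for each plot and year. Use all trees, since the full census is the community being described.

2. Add up the earlier biomass of species absent from the later census, and give it a minus sign. These species really have left the plot's population of qualifying trees.

3. Add up the later biomass of species absent from the earlier census. This is the gain from species newly represented in the size class.

4. Sum later minus earlier biomass for species present both times. This covers growth, deaths and recruitment among persisting species.

5. Report the three components as they stand, with no baseline subtracted, because together they give the plot's whole change in biomass for this size class.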